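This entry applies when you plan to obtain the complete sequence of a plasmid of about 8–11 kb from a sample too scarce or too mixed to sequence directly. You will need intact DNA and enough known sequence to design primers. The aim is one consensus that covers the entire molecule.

1. Design non-overlapping, inward-facing primers in unique sequence, with 5′ ends about 130 bp apart. With PrimeSTAR GXL they give a short product and a gap-free full circle plus overlap. Outward primers mask their sites and skip any intervening bases.
2. Mix 1× GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and 2–4 ng DNA per 10 µL. Keep to this enzyme, as others are unproven here.
3. After 30 seconds at 98°C, run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
4. Test an outward pair alongside, across template dilutions, to learn which suits your sample. If only that pair works, use it with a short PCR across its sites and gap.
5. Plan independent confirmation of important primer-site bases, because recovery of variants there isn't established.
6. If the inward pair gives the long band, excise it from 0.7% agarose to remove the short product. Sequence it, assemble de novo and merge the contigs into one circle.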